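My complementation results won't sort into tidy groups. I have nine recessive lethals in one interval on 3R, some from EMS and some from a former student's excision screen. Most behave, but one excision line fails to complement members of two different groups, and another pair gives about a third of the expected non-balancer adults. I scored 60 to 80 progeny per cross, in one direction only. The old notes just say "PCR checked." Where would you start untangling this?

Start with the excision line, which is probably a deletion removing two neighboring genes. Set it aside, build your groups from the EMS alleles, then cross everything to overlapping, molecularly mapped deficiencies. PCR outward from the original insertion site and sequence the junction, remembering that the balancer supplies wild-type bands. If no deletion spans both genes, suspect a second lethal hit. If a P excision line maps to the targeted gene but has a clean junction, sequence the whole gene and at least 2 kb on each side of the site against the parental stock, since small indels invisible on a gel can lie that far out.

The weak pair are probably alleles of one gene, with at least one hypomorph. However, you'd expect only 20 to 27 non-balancer flies at that scale, so repeat reciprocally in uncrowded vials, scoring at least 200 each way and counting late eclosers. A deficit in only one direction suggests a maternal effect. If it persists both ways but they map apart, consider a genetic interaction or shared background mutation.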